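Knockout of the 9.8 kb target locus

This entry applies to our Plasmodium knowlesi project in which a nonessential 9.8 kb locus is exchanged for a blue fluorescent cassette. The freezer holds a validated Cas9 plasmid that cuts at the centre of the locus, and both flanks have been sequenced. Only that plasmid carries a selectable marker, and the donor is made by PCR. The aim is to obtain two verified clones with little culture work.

1. Keep the single guide, because the edited share of survivors drops only gradually out to 5 kb.
2. Make both arms at least 800 bp. At this distance, that should give about half edited, whereas 400 bp gives roughly a quarter as many.
3. Measure the blue fraction, p, after recovery, because these estimates are provisional and early signal includes free donor.
4. Screen 8-12 clones if p is near half, since that usually supplies two.
5. Verify both junctions and loss of the locus, because wild-type parasites persist.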